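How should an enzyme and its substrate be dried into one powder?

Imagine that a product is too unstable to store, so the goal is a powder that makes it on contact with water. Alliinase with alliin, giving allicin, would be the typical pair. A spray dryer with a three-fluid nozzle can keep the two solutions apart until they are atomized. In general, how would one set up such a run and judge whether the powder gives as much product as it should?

Best answer: Put the substrate in the inner channel and the enzyme in the outer.

People tend to do the opposite to shield the protein. For alliinase and alliin in maltodextrin at equal flows, that lowers allicin yield by over a fifth, whereas feeding enzyme outside achieves the theoretical maximum. The poorer powder is short of usable alliin and stays poor when given fresh enzyme. Premature reaction in the drying droplet is a likely cause, though not a demonstrated one.

For that pair, proceed as follows.

1. Prepare both feeds with 3% w/w maltodextrin. Alliinase retains almost all its activity through mild drying in this carrier, but loses about half in mannitol.

2. Put alliin in the inner feed at 1–4% of carrier mass.

3. Put alliinase in the outer feed at a tenth of the alliin mass. Ten times more enzyme brings no benefit, and ten times less halves the yield.

4. Run each pump at 2.5 mL/min. With enzyme outside and 5 mL/min in total, yield holds at inner-to-outer ratios from 1:9 to 9:1, so the split needs no fine tuning.

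5. Dry with the inlet at 120 °C and the outlet no higher than 50 °C.

6. Keep the powder sealed and dry. At 25 °C and 75% relative humidity, expect most of the yield to vanish within a week.

7. Dissolve a sample, allow an hour and measure allicin. Divide its mass by 0.46 times the sample's nominal alliin mass to get the fractional yield.

8. If that is low, add fresh enzyme. The yield recovers only if unconverted alliin is still present.

The advantage of this layout is unproven for other pairs, carriers, dryers or temperatures, or at unequal flows, and an enzyme easily harmed at the droplet surface may still need shielding. For a similar pair, begin with enzyme outside and apply the last two steps using its own theoretical yield. For alliinase in maltodextrin, use the recipe as written.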